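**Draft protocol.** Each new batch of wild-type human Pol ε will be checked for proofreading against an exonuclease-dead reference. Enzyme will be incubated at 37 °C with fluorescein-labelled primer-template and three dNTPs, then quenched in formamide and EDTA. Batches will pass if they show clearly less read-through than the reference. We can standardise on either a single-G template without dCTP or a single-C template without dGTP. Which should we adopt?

**Comments.** This acceptance test rests on one provoked error being caught. Should a working correction system happen to ignore that error, good material will be indistinguishable from bad.

The two templates provoke different errors, so they aren't interchangeable. At C, wild-type Pol ε chiefly inserts A and can reach full length about as often as your reference. Escape of that A from the exonuclease is a possible, unproven explanation. With the C template you could discard sound batches as inactive or contaminated.

Adopt G, although A or T should also serve. Because the behaviour at C isn't consistent between laboratories, validate the choice once as follows.

1. Take a wild-type batch that excises a mismatched primer without dNTPs, and match it to the reference by polymerase activity with all four dNTPs.
2. Run both enzymes on both templates, with 200 µM of each remaining dNTP and a several-hundredfold DNA excess.
3. Sample every minute for four minutes, and calculate 100 × full-length / (full-length + stalled).
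4. Average the values if they hold steady and ample primer remains.
5. Confirm that wild type falls clearly below the reference at G, and use that gap to set the pass limit.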